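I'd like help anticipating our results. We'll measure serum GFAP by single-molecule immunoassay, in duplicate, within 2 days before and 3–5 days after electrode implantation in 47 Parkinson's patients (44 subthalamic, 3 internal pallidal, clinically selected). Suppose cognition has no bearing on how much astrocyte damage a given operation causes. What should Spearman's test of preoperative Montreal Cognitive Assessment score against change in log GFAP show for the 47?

Spearman's test compares ranks, so a few patients have limited influence however large their GFAP rises. That matters because poorer cognition often steers patients towards pallidal implantation, and a different target could cause a different amount of injury. However, only three of your 47 are pallidal. Even if they had the three lowest cognitive scores and the three largest rises, they would shift the expected coefficient only to roughly −0.18, while significance needs a magnitude of about 0.29. Any realistic shift would be smaller.

You should therefore expect a weak, nonsignificant correlation, with rho near zero and usually within about ±0.3. The 44 subthalamic patients alone should give much the same answer.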